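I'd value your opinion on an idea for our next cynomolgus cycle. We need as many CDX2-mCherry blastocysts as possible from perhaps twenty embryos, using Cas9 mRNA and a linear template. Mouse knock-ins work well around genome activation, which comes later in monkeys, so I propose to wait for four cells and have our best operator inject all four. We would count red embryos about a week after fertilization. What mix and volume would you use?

Four cells is the poorest of the three stages for this experiment. At cynomolgus CDX2, zygote injection gives the largest positive share, two-cell injection gives much less, and four-cell injection gives the least, even with all blastomeres injected. Approaching genome activation does not reproduce the mouse advantage.

I would also deplete POLQ RNA with CasRx, which lifts the positive rate in these embryos by about 25 percentage points.

1. Make the donor by PCR, with roughly 800 bp of homology on each side, and purify it.
2. Assemble 10 µl of RNase-free mix with Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl), donor (100 ng/µl), CasRx mRNA (100 ng/µl) and four POLQ guides (50 ng/µl each).
3. Verify two pronuclei six hours after sperm injection and deliver 1–3 pl.
4. Keep the embryos in HECM-9 at 37 °C and 5% CO2, with 5% FBS from eight cells.
5. Count fluorescent blastocysts.

Ask your operator to come on fertilization day and inject the whole cohort as zygotes with this mix.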